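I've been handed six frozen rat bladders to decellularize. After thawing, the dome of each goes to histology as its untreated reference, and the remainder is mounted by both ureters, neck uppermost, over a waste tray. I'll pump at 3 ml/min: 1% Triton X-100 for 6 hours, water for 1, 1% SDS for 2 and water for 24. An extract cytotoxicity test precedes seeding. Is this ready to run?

Leftover SDS is the obvious worry, but the long rinse addresses it and the extract test would catch a toxic residue.

More interesting is that I'm pumping into a stretchy sac. When a sac can't empty easily it inflates, which probably strains its wall and gives loosened debris time to reattach. Whole rat bladders draining through the urethra end up thinner, poorer in matrix and richer in DNA than freely drained ones.

But that requires fluid to be held in. My reference sample is the dome, so each bladder reaches the rig with its apex already cut off and the hole facing down. Detergent will enter by the ureters and drop into the tray, with nothing to make it back up. The drainage this method depends on is already there, and I'll run the plan as written.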